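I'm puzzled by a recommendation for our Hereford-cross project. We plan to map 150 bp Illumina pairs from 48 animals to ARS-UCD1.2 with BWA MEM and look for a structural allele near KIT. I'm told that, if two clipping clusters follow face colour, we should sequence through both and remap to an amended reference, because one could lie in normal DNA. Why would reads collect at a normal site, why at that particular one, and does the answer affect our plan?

They collect there because their true source is missing from the reference. BWA MEM takes the best remaining match and soft-clips the rest. At cattle KIT, one such segment can give a cluster at its own position and another at an intact site hundreds of kilobases off. Both follow face colour when the segment does.

The anchor is probably a short repeat shared by the segment and the intact site. Why one copy attracts the reads over many others is unsettled. Your plan stays the same either way, because supplying the true source works whatever draws them there.

Choose homozygotes of each genotype, as PCR favours shorter alleles, and prepare high-molecular-weight DNA. Amplify both sites by long-range PCR from cleanly mapped flanks, then size the products and sequence them with long reads. Correct the recovered consensus with your short reads, position it by BLAST and splice it into the reference, adjusting the joins until clipping there ends. Remap all 48 animals, expecting both clusters to largely clear, and call breakpoints only where the carrier products show a change.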